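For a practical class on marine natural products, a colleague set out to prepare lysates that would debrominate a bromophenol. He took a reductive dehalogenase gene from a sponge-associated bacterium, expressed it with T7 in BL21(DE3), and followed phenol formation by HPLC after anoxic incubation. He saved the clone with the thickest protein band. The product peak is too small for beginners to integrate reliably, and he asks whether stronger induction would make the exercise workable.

Stronger induction may just add inactive protein. Band thickness cannot reveal whether the enzyme has received its cobalamin and two iron-sulfur clusters, so it was a poor basis for choosing a clone.

His most promising change is to use a trc construct in DH5α. That ordinary cloning strain can deliver several times the activity of BL21(DE3) with no help importing B12. He should also introduce btuCEDFB on high-copy pRSFDuet. It looks pointless in cells lacking T7 polymerase, yet omitting it can cost about half the cobalt loading and activity.

He should grow the cells aerobically in rich broth, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, he should chill them, purge with nitrogen, supply iron and cysteine, and give 1 mM IPTG overnight at 15 °C. Everything afterwards stays anoxic.

This advice has a small evidence base and may not transfer to a marine debrominase. Before the class, he should compare hosts with identical plasmids, and helper with empty vector, scoring phenol per amount of cells with titanium(III) citrate and methyl viologen.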